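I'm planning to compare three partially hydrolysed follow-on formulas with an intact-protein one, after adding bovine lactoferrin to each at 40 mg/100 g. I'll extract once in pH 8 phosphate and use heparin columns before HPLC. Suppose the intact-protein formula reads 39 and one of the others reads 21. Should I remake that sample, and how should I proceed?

Look at extraction before remaking anything. With one plain round, some partially hydrolysed formulas yield only about half their added lactoferrin. Labs disagree here, so test all four of yours. Extract fortified and unfortified triplicates twice in warm 200 mM phosphate (pH 8). A difference of 36–44 mg/100 g means 90–110% recovery, and that procedure can stay. Wherever the difference is under 36, change to pH 6 phosphate containing 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20, which largely prevents the shortfall.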